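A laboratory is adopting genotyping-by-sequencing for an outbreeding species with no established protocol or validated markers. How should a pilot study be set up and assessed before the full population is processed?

Run a small pilot through the entire workflow, and judge it on reproducible loci per unit cost.

1. Shortlist two or three enzymes or pairs by simulated and trial digests, avoiding those giving strong repeat bands.
2. Test each on the same 24 or so diverse individuals of known ploidy, including typical DNA quality, parents and offspring if available, six independently extracted duplicates and a blank.
3. Sequence to about 30x per locus, then subsample reads to find the cheapest depth that calls heterozygotes reliably, often 15 to 20x.
4. Tune assembly and filters, aiming for duplicate disagreement below 2%, call rates above 80% and few Mendelian errors or paralogs.

Scale up with fixed settings, 20% spare sequencing and controls on every plate. If depth falls short, use a rarer cutter or narrower size selection.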